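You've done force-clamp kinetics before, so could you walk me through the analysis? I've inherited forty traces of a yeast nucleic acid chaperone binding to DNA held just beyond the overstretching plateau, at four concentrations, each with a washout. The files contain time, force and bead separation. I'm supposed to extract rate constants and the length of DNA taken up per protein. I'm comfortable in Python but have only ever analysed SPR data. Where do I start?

These traces should give rates, but length per protein needs true ssDNA. Overstretched DNA usually retains its slack second strand. If protein couples the strands, they share the load and shorten without compacting.

Start by plotting extension change against time, grouped by concentration. These are essentially sensorgrams, with length replacing response units.

1. Mark protein arrival and washout, check that force stays constant, and subtract each baseline. Divide by the number of nucleotides in one strand.
2. Fit each binding and washout phase with an exponential plus offset, using scipy.optimize.curve_fit and excluding the solution exchange time. Add a second exponential only if residuals consistently demand it.
3. Plot the observed binding rate against concentration. For simple binding, k_obs = k_on × C + k_off, and the intercept should match the washout rate. Saturating rates suggest a second step or exchange limitation.
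4. Fit amplitudes to A_max × C/(C + K_d), and compare K_d with k_off/k_on. If they agree, fit globally and bootstrap whole tethers for errors.
5. Compare A_max with x(F) − x(F/2) from bare ssDNA's extensible freely jointed chain, about 0.05 nm per nucleotide at 80 pN. A match suggests coupling, and less could be partial coupling. This assumes peeled DNA, whereas higher salt favours base-paired S-DNA.
6. Remeasure at the same force with the complementary strand removed. Multiply that saturated shortening per nucleotide by the binding site size, from an oligonucleotide titration for example. Without a site size, report shortening per nucleotide.

Unlike in SPR, your constants apply only at that force, and the substrate can change. A chaperone may reanneal melted strands, so incomplete recovery on washout need not mean that protein remains bound.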